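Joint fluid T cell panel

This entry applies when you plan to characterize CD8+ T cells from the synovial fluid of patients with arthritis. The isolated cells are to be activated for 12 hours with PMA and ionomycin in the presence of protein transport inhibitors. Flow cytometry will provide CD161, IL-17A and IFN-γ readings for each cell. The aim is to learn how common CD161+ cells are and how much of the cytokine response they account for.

In human blood CD8+ T cells, this activation reduces the fraction with a positive surface CD161 stain, so negative cytokine producers cannot be taken as originally negative. Staining after permeabilization gives more positives, on very limited evidence from fresh cells in treated HIV infection. Check both effects in joint fluid as follows.

1. Divide one patient's cells into activated and unstimulated cultures, and split each into tubes A and B at harvest. This is the essential step, since each staining order needs its own baseline.
2. Stain every tube for viability, CD3 and CD8, and add anti-CD161 (DX12) to the A tubes. These show whether surface signal is lost in your material.
3. Fix and permeabilize with a Foxp3/transcription factor buffer set to let antibodies in. Then block Fc receptors to limit unwanted binding.
4. Add DX12 to the B tubes and cytokine antibodies to every tube. Thirty minutes in the dark at 4°C works for the cytokines. Always include IL-17A, because CD161+ frequency is a poor stand-in for it in blood.
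5. Wash twice with permeabilization buffer to remove free antibody, and acquire.
6. Gate live cells using fluorescence-minus-one controls, and inspect a population that ordinarily lacks CD161. Permeabilization could add nonspecific binding, which a control that omits the antibody cannot show.
7. Compare activated A with unstimulated A, and activated B with unstimulated B. A higher count in B alone does not show that the loss has been reduced.
8. If frequency holds in A, use A. If it falls, and B restores signal with a smaller gap and clean negatives, use B and record it as combined surface and intracellular CD161, since the antibody reaches both compartments.
9. If A falls and B raises the negatives or leaves the gap no smaller, measure CD161 before activation. Whenever you need the producers' original status, sort on CD161 first, because B's extra positives are not proven to be the cells that lost signal.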